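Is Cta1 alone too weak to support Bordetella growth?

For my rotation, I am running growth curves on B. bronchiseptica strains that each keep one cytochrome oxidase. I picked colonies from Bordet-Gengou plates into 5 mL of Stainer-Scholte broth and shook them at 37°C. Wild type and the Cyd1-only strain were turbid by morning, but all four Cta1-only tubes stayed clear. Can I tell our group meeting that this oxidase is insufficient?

Not yet. This mutant stalls in Stainer-Scholte broth when it comes straight off Bordet-Gengou, but grows at nearly the wild-type rate after a passage on Stainer-Scholte agar. Solidify your supplemented broth with about 1.5% agar, restreak once, and allow perhaps two to three days at 37°C. Start new tubes from those colonies, treating wild type identically. The effect is unexplained and known from just one background, so confirm it with equally dense inocula from both plates. Suspect a true defect in the broth only if both fail.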